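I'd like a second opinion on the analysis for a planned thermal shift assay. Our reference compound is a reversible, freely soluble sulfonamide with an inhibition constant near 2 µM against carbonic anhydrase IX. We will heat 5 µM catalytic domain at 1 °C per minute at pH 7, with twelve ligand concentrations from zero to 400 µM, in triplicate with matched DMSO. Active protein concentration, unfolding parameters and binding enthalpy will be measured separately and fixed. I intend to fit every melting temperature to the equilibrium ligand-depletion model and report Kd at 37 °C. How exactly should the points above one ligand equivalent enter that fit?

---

Equilibrium linkage predicts that melting temperature keeps rising beyond one equivalent, because unfolding must release ligand into an increasingly concentrated solution. One equivalent is not even saturation here. With 5 µM of each partner and a Kd near 2 µM, I get only about 54% occupancy.

What would make the curve flatten instead, so that the upper points mislead the fit? Precipitation would cap free ligand, but this compound is freely soluble, and DMSO is matched. Very tight or covalent binding can produce separate free and bound transitions, but a reversible micromolar sulfonamide should exchange quickly relative to a ramp of 1 °C per minute. Binding to unfolded protein could reduce the shift, although unfolding destroys the zinc site responsible for most of the affinity. Irreversible unfolding could make the equilibrium treatment approximate, yet a rapidly exchanging ligand would still protect progressively by depleting the free native state. None of these gives me a good reason to expect a plateau, and measuring the other parameters independently removes the main ambiguity in extrapolating to 37 °C.

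I am therefore fairly confident in the planned analysis. Enter every point above one equivalent at its actual total concentration, using the same equation as for the lower points, with no cutoff or imposed plateau. At the midpoint, half the protein is unfolded, so mass balance gives Lt = (Ku − 1) × (Kd + Pt/(2Ku)). Here Lt and Pt are total ligand and active protein, Ku is the ratio of unfolded to unliganded native protein, and both Ku and Kd are evaluated at the melting temperature.

Solve this numerically for the predicted melting temperature at each concentration, and minimize the temperature residuals across all replicates, weighted equally if their scatter is similar. Make Kd at 37 °C the fitted parameter, with the fixed binding enthalpy supplying its temperature dependence.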